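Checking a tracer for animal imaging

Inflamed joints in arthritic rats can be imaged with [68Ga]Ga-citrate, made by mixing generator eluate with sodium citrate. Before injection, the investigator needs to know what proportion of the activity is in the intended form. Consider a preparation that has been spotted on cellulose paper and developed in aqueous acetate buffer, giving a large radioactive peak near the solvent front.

Use iTLC-SG in place of paper with this buffer. Cellulose can divide unlabelled gallium into two peaks, at about Rf 0.2 and 0.95, and the tracer conceals the second, exaggerating purity. On iTLC-SG, unlabelled gallium remains near 0.1 while the tracer reaches 0.9. After background and decay correction, divide the upper half's counts by the total to obtain purity. Develop another iTLC-SG strip in acid-citrate-dextrose, which leaves colloid at the origin. Splitting is not reported everywhere, so test your own strips in acetate with plain eluate, which must leave the tracer's position empty.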